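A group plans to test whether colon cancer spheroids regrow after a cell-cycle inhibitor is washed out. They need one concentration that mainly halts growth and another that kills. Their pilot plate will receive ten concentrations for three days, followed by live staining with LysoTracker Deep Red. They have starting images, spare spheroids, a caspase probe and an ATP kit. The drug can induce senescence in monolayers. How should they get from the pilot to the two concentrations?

Start from how the signal is made. Total fluorescence F equals area A times mean intensity m, so relative to vehicle:

F/F₀ = (A/A₀) × (m/m₀).

Deep Red collects in a spheroid's living outer layers. Arrest may raise m slightly, but it lowers A/A₀ because controls keep growing. If, for illustration, area is 0.6 of control and mean intensity is 1.1, the total is 0.66. Killing then lowers m too. Both effects reduce F, which therefore follows viable tissue, much as ATP does.

Expect one descending sigmoid if arrest and killing overlap, or two downward steps if they are well separated. Looking for a senescence peak ignores the area term, and equating the first decline with death ignores lost growth, which can occur at severalfold lower doses.

The procedure follows from this.

1. Keep spheroids below about 450 µm to avoid spontaneous apoptotic cores, and measure pretreatment ATP in spare wells.
2. Add the caspase-3/7 probe with the drug. After treatment, add 20 nM Deep Red and fix a reading time where uptake levels off, at around eight hours.
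3. Record F, m, A and perimeter²/(4πA). If this index climbs above one, added area may be disintegration.
4. Normalize to vehicle and place each phase's EC50 halfway between its local maximum and minimum.
5. Measure ATP in the same wells, expecting EC50 values within about twofold.
6. Find the concentration where final ATP equals pretreatment ATP. This tentatively divides arrest from killing.

For the washout, choose a concentration just below that boundary that leaves small, intact, bright spheroids with little caspase signal. Choose another above it that gives dimming and caspase activation.

Support for this behavior comes from few models and exposures of two to four days. Longer treatments or drugs acting on lysosomes could alter m more strongly, so keep the ATP check.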